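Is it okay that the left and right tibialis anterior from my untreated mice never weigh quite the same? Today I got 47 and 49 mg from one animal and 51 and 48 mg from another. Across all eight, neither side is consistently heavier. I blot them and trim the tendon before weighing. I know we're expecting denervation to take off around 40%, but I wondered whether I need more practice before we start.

Yes, that's fine. Your pairs differ by about 4% and 6%, which is ordinary for mouse tibialis anterior. The two muscles are never perfectly identical, and small differences in trimming and surface moisture easily account for a milligram or two. Having neither side consistently heavier across eight animals is also reassuring, because it suggests you aren't dissecting one leg differently from the other.

A 40% loss would take a 49 mg muscle down to about 29 mg. That difference of roughly 20 mg is far larger than the 2 to 3 mg you're seeing, so you don't need more practice before starting.

Keep the same cutting landmarks and blotting routine, and weigh each muscle straight away so it doesn't dry. If you're denervating one leg, express its muscle weight as a percentage of the opposite side in each mouse, and keep the raw weights too. Save the numbers from these eight, as they make a useful baseline for normal variation between sides.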